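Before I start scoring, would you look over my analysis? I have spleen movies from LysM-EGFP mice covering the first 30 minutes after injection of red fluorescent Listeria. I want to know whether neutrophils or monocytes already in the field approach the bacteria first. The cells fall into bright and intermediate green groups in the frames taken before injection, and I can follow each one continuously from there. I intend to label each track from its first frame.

Go ahead, calling the bright cells neutrophils and the intermediate cells monocytes. Brightness stops distinguishing them in established splenic Listeria infection, when their EGFP histograms largely overlap, so green cells at foci a day or two later would need pooling or another label. Your identities come from frames recorded before injection, when the resting distinction holds, and continuous tracking carries them forward. Set the threshold between the two starting groups, keep each label throughout its track, and compare the times to first bacterial contact within each mouse.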